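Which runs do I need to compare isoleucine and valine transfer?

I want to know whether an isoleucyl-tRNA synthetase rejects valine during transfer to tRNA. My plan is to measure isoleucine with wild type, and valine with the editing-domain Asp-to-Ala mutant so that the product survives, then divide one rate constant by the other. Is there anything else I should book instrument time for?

A rate measured in that mutant can reflect the mutation as well as the amino acid. In some IleRSs, the substitution cuts steady-state isoleucine charging three- to fourfold, and in one eukaryote-like bacterial enzyme, possibly others, transfer itself falls about 3.5-fold. Your ratio would count any such loss as rejection of valine.

Steady-state assays won't tell you whether transfer changed. Preform each adenylate on excess mutant, mix with limiting labelled tRNA, follow the reaction to its plateau and fit an exponential. Book a mutant isoleucine run, and compare valine with that.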